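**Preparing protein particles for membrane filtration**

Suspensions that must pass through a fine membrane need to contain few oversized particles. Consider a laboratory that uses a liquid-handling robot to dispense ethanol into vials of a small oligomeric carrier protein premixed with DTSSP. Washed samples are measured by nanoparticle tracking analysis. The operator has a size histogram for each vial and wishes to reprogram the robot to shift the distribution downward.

The telling detail is the premix, which exposes the protein to active crosslinker throughout assembly. Although DTSSP might be expected to arrest growth, larger amounts at this stage can give larger particles, possibly by locking neighboring clusters together. Screening ethanol volumes alone leaves this influence in every vial and may achieve little.

The program should instead be split into two stages. In the first, four volumes of ethanol are added gradually to stirred, crosslinker-free protein at about 3 mg/mL. The particles are pelleted for 15 minutes at 15,000 × g and sonicated into the original volume of amine-free buffer. In the second, they receive 5 mM DTSSP for an hour at 4 °C, followed by a 15-minute quench in 30 mM Tris, pH 7.4. They are then collected and redispersed.

Because support for this order comes from one protein and one crosslinker, retain several premixed vials as comparators and track all samples in the same buffer. Assay recovered protein as well. Where unfixed particles dissolve, the premix should contain only enough DTSSP to keep them intact.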